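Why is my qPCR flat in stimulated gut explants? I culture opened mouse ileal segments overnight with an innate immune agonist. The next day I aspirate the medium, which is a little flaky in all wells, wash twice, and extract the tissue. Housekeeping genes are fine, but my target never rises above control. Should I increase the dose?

Those flakes are probably shed villi, and you are aspirating them. They can contain all the detectable induction, while the leftover wall gives normal housekeeping values. Before changing the dose, collect the medium and both washes with a wide-bore tip and try spinning for five minutes at 500 × g and 4 °C. Confirm villi by microscopy in a pilot. Lyse the pellet immediately as its own sample, since adding the wall dilutes any response. Also match treated and control segments for Peyer's patches, as villi from segments carrying one may respond more.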